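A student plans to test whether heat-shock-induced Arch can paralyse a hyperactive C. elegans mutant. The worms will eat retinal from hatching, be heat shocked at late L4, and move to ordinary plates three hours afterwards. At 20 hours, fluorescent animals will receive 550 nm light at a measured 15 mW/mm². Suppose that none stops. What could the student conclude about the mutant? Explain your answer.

Model answer: Dim illumination is the obvious concern, but 15 mW/mm² is enough to stop nearly all normal worms with working Arch.

More important is that the protein is made slowly, while a molecule essential to it is available only at the start. An unbound molecule can be used up or excreted during the wait, leaving newly made protein with nothing to bind. A functional test then comes out negative regardless of the biology under study.

In this plan, retinal feeding ends when Arch activity is still negligible. Wild-type worms would also keep moving, so calling the mutant resistant to silencing would be unjustified.

The three extra hours do not help. Free retinal is probably insufficient about 6 hours after withdrawal, and Arch reaches full effect only around 12 hours after induction. Retinal has to be supplied while the protein is there. The student should keep mutant and wild-type worms on bacteria containing 500 µM retinal until testing, alongside controls that never receive it. Any nonresponders from the original schedule should be fed retinal for 3 hours and illuminated again. If they now stop, the failure points to missing cofactor.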